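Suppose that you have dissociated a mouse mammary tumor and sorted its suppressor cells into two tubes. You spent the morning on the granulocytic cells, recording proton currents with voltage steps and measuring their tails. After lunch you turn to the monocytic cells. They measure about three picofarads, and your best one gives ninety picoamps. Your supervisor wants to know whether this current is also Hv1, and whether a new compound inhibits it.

You will be tempted to repeat the morning's protocol and keep only cells with large currents and near-Nernstian reversal. Think about what that selects. These tails are so tiny that leftover leak, which reverses near zero, drags the apparent reversal toward zero too. You would discard cells with perfectly real channels. Repeated long steps also appear hard on them, whereas a ramp visits strongly activating voltages only briefly.

So begin with well-buffered solutions of impermeant ions, pH 6.2 in the pipette and 7.4 in the bath. Hold at −80 millivolts. Every ten to fifteen seconds, sweep from −60 to +150 over two seconds.

Now comes the part you must never skip. A two-gigaohm seal passes about seventy picoamps at +145, which rivals your signal. Fit I = aV + b between −60 and −30 on every single sweep, making sure that stretch is linear and below threshold. Subtract the line from the entire sweep, read near +145, and average two or three stable sweeps.

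How do you know it is Hv1? Take the bath through pH 6.4, 6.2 and 5.7, and back. The current should shrink and recover, and threshold should rise from about −15 by roughly forty millivolts per unit. Accept cells that respond reversibly, hold a steady leak and baseline, and stand clearly above subtraction error. Set your cutoffs from pilot noise and drift.

At pH 7.4, apply the compound, divide plateau current by baseline, and compare with vehicle over the same time. Last, add 200 micromolar ClGBI, which washes out slowly. Expect to lose about three quarters, though that alone proves no identity.

These figures come from one tumor model, so check them in yours. Slowed gating can masquerade as block on a ramp, and so can changed internal pH. Reversal measurements in your granulocytic cells test the latter indirectly. Whenever a cell supports steps and tails, prefer them.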